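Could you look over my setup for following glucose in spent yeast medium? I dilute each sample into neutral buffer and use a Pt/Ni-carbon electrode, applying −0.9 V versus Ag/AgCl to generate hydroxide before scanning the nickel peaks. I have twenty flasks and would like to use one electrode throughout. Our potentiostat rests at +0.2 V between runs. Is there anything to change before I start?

Yes, remove that rest. Holding at 0 to +0.2 V makes this electrode less reusable, probably because oxidized nickel retains the gluconate formed during measurement. Your last flasks would seem to contain too little glucose.

Finish every scan with 60 s at −0.2 V, unstirred, and only then change samples. Your −0.9 V step makes hydroxide but will not stop the signal fading.

These values are only a starting point. Repeat your top standard on spare electrodes, trying neighboring potentials and no hold, and keep whichever gives the steadiest raw currents.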